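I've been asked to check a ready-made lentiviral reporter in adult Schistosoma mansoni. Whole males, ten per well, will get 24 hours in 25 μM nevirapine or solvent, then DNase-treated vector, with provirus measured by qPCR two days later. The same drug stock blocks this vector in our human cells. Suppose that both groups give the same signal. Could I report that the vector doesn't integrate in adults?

A spoiled inhibitor would be everyone's first thought, but this stock works in human cells.

What bothers me is that my control has to do its job inside a whole animal. Whenever a process is identified by blocking it, an unchanged reading can mean either that the process is absent or that the blocker never acted on it. The concentration in the dish doesn't tell me the concentration at the enzyme.

Here, nevirapine must reach reverse transcriptase within the worm's tissues. If it doesn't, real provirus will look like contaminating DNA, and I'll reject a working vector.

In intact schistosomula, antiretrovirals can leave the signal undiminished even when sequencing supports integration. That includes nevirapine, which needs no metabolic activation. The larvae may exclude or export the drugs, though neither idea has been tested. For adults this is only a suspicion, but it means that equal signals wouldn't justify that report.

I'll add a matched dose of vector held at 65°C for two hours, and measure early and late vector cDNA at 24–48 hours. The heated group should be near background. I'll also sequence vector–genome junctions, requiring the vector end plus at least 30 uniquely mapped host bases, and listing separately those where the terminal CA directly meets worm DNA. If heating abolishes the signal and authentic junctions appear, I'll report evidence of integration, with no detectable response to nevirapine in adults at this dose.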